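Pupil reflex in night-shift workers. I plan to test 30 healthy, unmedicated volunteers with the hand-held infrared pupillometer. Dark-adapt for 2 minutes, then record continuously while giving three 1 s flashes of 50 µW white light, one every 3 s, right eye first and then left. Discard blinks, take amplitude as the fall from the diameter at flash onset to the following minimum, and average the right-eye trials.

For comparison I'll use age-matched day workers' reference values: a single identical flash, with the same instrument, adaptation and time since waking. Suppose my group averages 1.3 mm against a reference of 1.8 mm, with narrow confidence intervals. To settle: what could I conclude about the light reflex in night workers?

The instrument, adaptation, age and time since waking are matched, but the stimulus history is not. The reference describes one flash delivered to a rested pupil, whereas the night workers' average includes two flashes delivered after only 2 s of darkness. A pupil reaches its minimum around the end of a 1 s flash or shortly afterwards, and needs several seconds to regain most of its diameter, with a slower tail beyond that. The second and third flashes therefore arrive while it is still partly constricted. Because amplitude is measured from the diameter at each onset, those responses will be smaller even if the pupil reaches the same minimum. Retinal light adaptation acts in the same direction.

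To explain the whole difference, a normal first response of 1.8 mm would need to be followed by two averaging 1.05 mm. As a rough illustration, a pupil might fall from 6.5 to 4.7 mm, recover to 5.7 mm and then fall to about 4.65 mm on each later flash. That is plausible in a healthy person and gives a mean of 1.3 mm. The error cannot cancel, since the reference contains no repeat flashes, and narrow confidence intervals do nothing to remove it.

The comparison therefore does not establish a weaker light reflex in night workers, because incomplete recovery could account for much or all of the 0.5 mm gap. The continuous recordings allow a fair test by comparing only the first right-eye flash with the reference, excluding anyone who blinked during it. The first left-eye flash is not a substitute, since that pupil has already constricted consensually. If an average is wanted, flashes should be roughly 30 to 60 s apart, with return to baseline confirmed, ideally with day workers tested on the same schedule.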